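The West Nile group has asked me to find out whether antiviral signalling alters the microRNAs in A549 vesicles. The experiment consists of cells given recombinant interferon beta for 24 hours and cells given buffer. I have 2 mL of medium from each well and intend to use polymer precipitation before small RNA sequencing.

Would anything viral come down with these vesicles? In medium from flavivirus-infected cells, virions do, and I would then add RNase A and heat to 56°C to open them and digest their RNA before spinning and precipitating. These cells, however, received only a purified protein or buffer, so neither group makes virions. Heating would risk losing cargo with no virus to remove. I will clarify the medium, precipitate according to the kit instructions and extract the RNA as usual, handling both groups alike.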